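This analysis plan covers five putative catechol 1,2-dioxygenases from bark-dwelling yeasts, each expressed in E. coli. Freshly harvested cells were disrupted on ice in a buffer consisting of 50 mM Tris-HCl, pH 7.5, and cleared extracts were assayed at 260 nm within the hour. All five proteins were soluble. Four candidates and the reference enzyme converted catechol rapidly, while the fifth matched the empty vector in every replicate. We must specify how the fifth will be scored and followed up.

The extracts were made in Tris alone and assayed within the hour. A soluble dioxygenase can appear falsely inactive after lysis with cOmplete EDTA-free protease inhibitor, or after freezing or storage, but these samples had no such exposure. We will therefore accept the background-corrected rates without repeating the extraction. The fifth candidate will be scored as having no detectable catechol activity under these conditions. We will then examine iron loading, tag placement and alternative substrates before proposing any change to its annotation.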